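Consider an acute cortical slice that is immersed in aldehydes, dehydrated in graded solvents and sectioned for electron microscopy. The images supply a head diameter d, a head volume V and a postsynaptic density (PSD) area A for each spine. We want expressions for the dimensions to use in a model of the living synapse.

Each measurement equals the original size times the fraction surviving processing. Watery heads can retain about 0.82 of their high-pressure-frozen diameter, while PSDs, plausibly protected by their scaffold, retain their full size. Inverting, with isotropic shrinkage, gives:

d′ = d/0.82 ≈ 1.22d

V′ = V/0.82³ ≈ 1.81V

A′ = A

Raw volumes therefore inflate concentration changes about 1.8-fold, whereas uniform enlargement wrongly gives 1.49A. Each structure needs its own factor. Laboratories disagree on these effects, so test both starting factors against high-pressure-frozen tissue from the same animals.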